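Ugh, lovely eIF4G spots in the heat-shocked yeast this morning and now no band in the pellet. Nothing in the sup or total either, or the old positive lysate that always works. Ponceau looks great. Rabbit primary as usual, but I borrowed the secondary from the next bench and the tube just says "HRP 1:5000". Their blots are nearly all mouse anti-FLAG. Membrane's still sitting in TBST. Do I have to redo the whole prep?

No, your prep is probably fine. That secondary is most likely anti-mouse, which won't recognise your rabbit primary. The blank positive control and good Ponceau both point to detection.

- Rinse the membrane in TBST, add a known anti-rabbit HRP at about 1:5000 in blocking buffer for an hour, wash three times for 5 to 10 minutes, and develop. The primary should still be bound, so don't strip.
- If it stays blank, spot a little diluted secondary into your ECL. No light means dead substrate or HRP, so use fresh reagents and keep azide out of the secondary.
- If that glows, reprobe overnight at 4°C with fresh primary. Should that fail, rerun leftover samples and check high molecular weight transfer, since eIF4G is large.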